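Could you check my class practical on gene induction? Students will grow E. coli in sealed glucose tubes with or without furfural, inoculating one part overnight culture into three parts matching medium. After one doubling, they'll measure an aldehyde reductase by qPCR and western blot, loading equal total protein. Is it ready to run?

Your measurement comes very soon after a change of conditions, when cells still bear the marks of the previous ones. In yeast, a promoter that works well on ethanol performs poorly just after glucose runs out, possibly because protein synthesis is restricted.

Here, half the harvested biomass comes from the overnight, though the mRNA is new. Untreated overnights accumulate acetaldehyde and can make more detoxification enzyme than treated ones, which may have destroyed their furfural. Students could see induced RNA beside equal bands and infer translational control.

Those equal bands may instead reflect enzyme inherited by the control. The evidence is indirect, but matching media or seeing no stationary-phase markers won't exclude it. Pilot the practical first, blotting both overnights. Then supply starters kept exponential for about eight doublings, which should bring the bands into better agreement with the RNA.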